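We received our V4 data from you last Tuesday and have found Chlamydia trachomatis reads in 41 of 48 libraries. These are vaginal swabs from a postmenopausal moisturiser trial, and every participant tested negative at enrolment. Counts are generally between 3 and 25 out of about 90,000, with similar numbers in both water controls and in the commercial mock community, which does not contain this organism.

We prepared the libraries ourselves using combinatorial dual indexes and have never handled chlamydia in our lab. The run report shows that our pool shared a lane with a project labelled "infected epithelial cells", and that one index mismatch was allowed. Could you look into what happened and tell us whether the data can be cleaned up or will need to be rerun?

The likeliest cause is index misassignment from the other project in your lane. Similar counts in swabs, water and mock argue strongly against infection, and combinatorial indexes offer little protection.

We'll check that project's organism and indexes against your reads and sample sheet, then demultiplex with zero mismatches and filter on index quality. If the reads disappear, index misreading explains them. If they persist, hopping or carryover is more likely.

At under 0.03% of reads, your main community analyses shouldn't need a rerun. Remove the Chlamydia variants, screen your controls for other stray taxa, apply a per-sample cutoff of around 0.1%, and report this in your methods.

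If rare taxa matter, we'd recommend resequencing your retained pool on its own, and using unique dual indexes in future.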